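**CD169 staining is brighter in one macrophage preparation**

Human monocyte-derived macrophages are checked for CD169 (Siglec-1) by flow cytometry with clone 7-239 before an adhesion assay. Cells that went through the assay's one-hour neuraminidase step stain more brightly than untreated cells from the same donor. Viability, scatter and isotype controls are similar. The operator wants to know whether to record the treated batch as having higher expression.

**Likely cause:** Sialic acids on a cell can engage its own Siglec-1 and mask it from 7-239, despite that antibody's nanomolar binding. Removing them can brighten staining without adding receptor. Clone 7D2 also blocks ligand binding, but it is much less affected and is the better guide to expression.

**Remedy:**

1. Prepare enzyme-treated and buffer-only cells, and verify that treatment lowers MAL-II lectin staining.
2. Titrate 7-239 and 7D2 on both preparations, keeping the clones in separate tubes.
3. Subtract background, then divide each clone's treated median by its buffer-only median.
4. Divide the 7-239 ratio by the 7D2 ratio.

If the result is repeatedly above one and 7D2 barely moves, record increased accessibility with similar expression. Support this by showing increased GM3 liposome binding that a Siglec-1 block prevents. If both clones brighten substantially, measure abundance by surface biotinylation and immunoblotting.

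**Caution:** Evidence for this clone difference is limited to an overexpressing cell line, so confirm it in your macrophages.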